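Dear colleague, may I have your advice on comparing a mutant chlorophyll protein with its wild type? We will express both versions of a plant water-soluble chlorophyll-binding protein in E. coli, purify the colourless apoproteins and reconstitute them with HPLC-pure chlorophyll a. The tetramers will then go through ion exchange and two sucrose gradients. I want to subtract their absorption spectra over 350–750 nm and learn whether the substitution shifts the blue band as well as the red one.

An absorption spectrum includes every pigment that reaches the cuvette, so what matters is which pigments had a way in. Photosystem I trimers extracted from Synechocystis membranes can bring unequal amounts of loose carotenoid through ion exchange and two gradients. That imitates a mutation effect at 350–520 nm, and calls for another gradient before the region is interpreted.

Your complexes are assembled from colourless protein and pure chlorophyll a. There is no carotenoid to carry over by chance, and none for one variant to pick up more readily than the other. Your planned purification is enough.

Measure both tetramers in the same buffer at the same temperature, against a buffer blank, with absorbances in the instrument's linear range. Scale each spectrum's red-band area to its chlorophyll count and subtract wild type from mutant. A band shift appears as neighbouring positive and negative lobes, with the positive lobe on the side toward which the mutant has moved.

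Go ahead with the material from your second gradient, and report the Soret and red shifts directly from those spectra.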